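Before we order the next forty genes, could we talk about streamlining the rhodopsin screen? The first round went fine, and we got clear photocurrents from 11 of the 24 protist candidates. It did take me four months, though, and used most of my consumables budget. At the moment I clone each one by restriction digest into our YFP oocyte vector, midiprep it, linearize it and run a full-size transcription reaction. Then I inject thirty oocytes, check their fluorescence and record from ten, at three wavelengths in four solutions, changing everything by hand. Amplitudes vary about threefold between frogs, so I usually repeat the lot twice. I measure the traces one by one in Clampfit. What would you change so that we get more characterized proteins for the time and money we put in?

The biggest saving is to screen in two stages. Inject ten oocytes per gene and record from three or four, in one solution at three wavelengths. Give only the hits the full solution series, at their best wavelength, with about five oocytes from each of two frogs. Retry fluorescent negatives once in the other solutions.

Direct YFP fusion or poor delivery can hide a working pump. Before ordering, retest a few of your 13 negatives both untagged and with an N-terminal H+/K+-ATPase β-subunit leader plus the Kir2.1 trafficking signal before YFP. Switch vectors if that recovers hits.

Include a reference rhodopsin in every batch, and compare reversal potentials and within-oocyte ratios, which largely removes the need for that third round.

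Order the genes ready-cloned, make templates by PCR with a poly(T)-tailed reverse primer, and run quarter-size transcriptions. Pilot this on two known positives first.

Finally, trigger LEDs and perfusion valves from Clampex, and batch-analyze with pyABF. If money is tight, do the script and LEDs first, and work in batches of ten genes.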